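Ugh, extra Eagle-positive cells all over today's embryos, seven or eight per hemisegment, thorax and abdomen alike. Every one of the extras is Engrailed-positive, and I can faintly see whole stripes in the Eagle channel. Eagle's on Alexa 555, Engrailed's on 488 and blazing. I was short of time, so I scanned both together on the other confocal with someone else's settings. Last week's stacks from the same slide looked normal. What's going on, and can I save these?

This is almost certainly Engrailed bleeding through into the Eagle channel. Alexa 488 has a long emission tail, and with both lasers on, a blazing signal spills into the 555 detector. That explains the stripes and why every extra is Engrailed-positive. Since the same slide looked normal last week, your staining should be fine.

To confirm it, return to an affected embryo with today's settings and turn off the 561 (or 543) laser. If the stripes and extras remain in the Eagle channel, they come from the 488 excitation.

The best rescue is to reimage the slide:

- Scan sequentially, with only one laser on at a time. Line switching keeps the channels well registered.
- Collect roughly 500 to 540 nm for Alexa 488 and 570 to 620 nm for Alexa 555.
- Turn down the 488 laser until no nuclei saturate.
- Check that the Eagle detector isn't also recording during the 488 pass, which is easy to miss in borrowed settings.

If the stripes survive a true sequential scan, check the filters and laser assignments, or go back to last week's confocal and reload the settings from one of your good files.

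If the slide has faded, today's stacks may be salvageable, provided neither channel is saturated. Subtract background from both, then measure the ratio of Eagle-channel to Engrailed-channel intensity in stripe cells that shouldn't express Eagle, such as the overlying epidermis. Multiply the Engrailed image by that ratio and subtract it from the Eagle image, working in 32-bit in Fiji. The stripes should vanish without leaving dark holes. An Engrailed-only sample imaged with identical settings gives a more reliable ratio. I'd use corrected stacks for bright, obvious cells, but stain spare embryos for final counts or intensities.

Don't simply discard every Engrailed-positive cell, because NB6-4 and NB7-3 really do express both markers. For the next batch, diluting the Engrailed antibody further or moving it to Alexa 647 will make this much less likely.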